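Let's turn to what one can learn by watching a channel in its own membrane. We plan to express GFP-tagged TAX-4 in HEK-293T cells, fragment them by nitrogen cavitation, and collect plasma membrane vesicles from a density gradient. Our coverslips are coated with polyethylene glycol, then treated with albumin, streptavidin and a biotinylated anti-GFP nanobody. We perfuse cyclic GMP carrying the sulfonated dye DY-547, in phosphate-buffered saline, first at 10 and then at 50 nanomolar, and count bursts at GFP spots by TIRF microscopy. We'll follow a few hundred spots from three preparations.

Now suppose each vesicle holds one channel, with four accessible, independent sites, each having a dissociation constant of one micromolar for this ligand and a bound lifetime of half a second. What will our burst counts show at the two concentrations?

Your half-second lifetime gives an off-rate of 2 per second and, with a 1 µM dissociation constant, an on-rate of 2 × 10⁶ per molar per second. Each site is occupied about 1% of the time at 10 nM and 4.8% at 50 nM. Perfusion prevents depletion, and frames of roughly 50 ms would catch most events.

Could ligand sticking to lipid or glass rival this? It would also scale with concentration, but would need to produce a few lasting bursts per spot per minute at 10 nM. That is unlikely for a hydrophilic, anionic ligand on a passivated surface, and competition with excess unlabelled cyclic GMP would measure any residue. Free ligand contributes roughly 0.3 molecules per 0.01 femtolitre observation volume at 50 nM, moving fast enough to give a smooth background.

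Overlap matters slightly: two or more sites are filled about 1.3% of the time at 50 nM, so some arrivals merge into existing bursts.

You should see about 4.8 binding events per spot per minute at 10 nM and 23 at 50 nM, a nearly fivefold rise, each lasting about half a second. If you count overlapping events as one burst, expect about 4.6 and 20, before small losses from missed brief events.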